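An immunologist might assume that monkey blood cells need many hours with inactivated virus before their interferon is trapped inside them for staining. But whatever they have already secreted is invisible, and a species that responds briefly can look unresponsive.

Likewise, a worm embryo can assemble its DNA-unwinding enzyme, fail to activate it, and lose it before mitosis, possibly because the inactive form is unstable. Mitotic chromosomes then suggest that it never assembled. In both cases, the evidence leaves before anyone looks.

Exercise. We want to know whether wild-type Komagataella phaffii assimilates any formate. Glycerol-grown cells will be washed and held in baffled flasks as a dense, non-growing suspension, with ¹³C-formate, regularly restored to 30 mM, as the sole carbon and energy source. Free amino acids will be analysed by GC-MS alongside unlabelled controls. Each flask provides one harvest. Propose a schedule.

Solution. One sample must represent pools that are continually replaced, and such pools forget an input once it weakens. Labelled amino acids, like the interferon and the enzyme, can appear and then go, so a long incubation could make a capable strain seem incapable.

In this yeast, enrichment falls by 72 hours despite refeeding, methionine being an exception. Probably formate yields so little energy that the cells starve, assimilation stalls, and unlabelled biomass carbon dilutes the pools.

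Harvest at about 24 hours, a working choice rather than an exact optimum. Measure residual formate at each top-up, every 5 to 12 hours, and harvest sooner if consumption drops sharply. Quench in 60% methanol at about −27 °C, extract in hot 75% ethanol, and compare serine and methionine with the controls first.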